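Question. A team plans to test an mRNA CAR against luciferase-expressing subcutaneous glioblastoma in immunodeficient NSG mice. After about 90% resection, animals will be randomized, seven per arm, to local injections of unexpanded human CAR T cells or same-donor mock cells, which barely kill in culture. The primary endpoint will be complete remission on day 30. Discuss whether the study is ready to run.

Model answer. Rejection of the human cells is the obvious concern, but NSG mice lack functional T, B and NK cells.

The weakness is that a biologically active comparator is assumed to do nothing under the actual test conditions. If it pushes the outcome to a boundary, the treatment cannot push further. In maze experiments, for example, light intended to control neurons can abolish novelty preference even in mice without the light-sensitive protein, possibly through distraction, so no memory impairment can be measured.

Here the boundary is complete remission. Despite weak killing in culture, locally injected unexpanded mock cells can clear roughly 80–100% of near-totally resected tumors, possibly through alloreactivity or high effector-to-target ratios. Six or seven controls might be cured, and an active CAR declared ineffective.

The team should first make tumor burden during days 2–8 the primary endpoint, with remission secondary. They should image after resection and every two days, then compare changes in log bioluminescence. Expanding the cells for about five days should be considered, since it lowers background remission. Because the early window is supported for two doses of expanded cells, they should verify it with their own donor and regimen, and fix it before the main study.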